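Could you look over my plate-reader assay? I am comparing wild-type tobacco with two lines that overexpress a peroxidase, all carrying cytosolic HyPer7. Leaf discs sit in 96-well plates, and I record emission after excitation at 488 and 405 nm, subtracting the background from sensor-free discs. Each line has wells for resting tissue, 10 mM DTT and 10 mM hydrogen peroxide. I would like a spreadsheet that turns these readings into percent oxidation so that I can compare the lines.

First add mock-infiltrated discs for every line, and check that DTT lowers R = F488/F405 relative to mock at a fixed delay, such as three minutes. Reject DTT wherever it does not, however steady the reading. In tissue with extra peroxidase, DTT can oxidise HyPer7, probably by provoking peroxide production. Scaling each line to its own DTT wells would then make the overexpressors look falsely reduced, whichever instrument you use.

For an independent floor, express cytosolic ascorbate peroxidase (APX) beside a control lacking it, and verify that it lowers R in that line. Take Rmin from the single treatment that reproducibly lowers R most. Never combine APX with DTT.

Read Rmax after about three minutes in 10 mM peroxide without added APX, confirming saturation over 0.1–10 mM. Then calculate 100 × (R − Rmin)/(Rmax − Rmin).

If any line lacks a valid floor, use wild-type endpoints throughout and label them so. If maxima also differ, report ratios relative to wild-type mock. The reversal is known only from transiently expressing Nicotiana benthamiana, so let your mock wells decide.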